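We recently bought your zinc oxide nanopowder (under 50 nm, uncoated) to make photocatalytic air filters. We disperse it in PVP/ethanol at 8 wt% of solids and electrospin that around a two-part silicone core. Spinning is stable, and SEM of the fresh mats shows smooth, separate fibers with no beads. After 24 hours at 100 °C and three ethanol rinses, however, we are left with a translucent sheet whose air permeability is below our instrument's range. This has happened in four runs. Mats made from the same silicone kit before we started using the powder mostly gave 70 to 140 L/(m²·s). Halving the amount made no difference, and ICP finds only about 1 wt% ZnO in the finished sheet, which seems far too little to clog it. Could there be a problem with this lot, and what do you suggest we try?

A faulty lot is unlikely. Even good ZnO in the sheath around uncured silicone can leave an airtight film, so we suggest adding it after curing and rinsing. You're right that 1 wt% is too little to clog the mat. Translucency indicates that the silicone fibers have merged, and much of the ZnO rinses away with the PVP.

Fresh mats look normal because the sheath holds the cores in shape. The mechanism is uncertain, but the particles may hinder cure or mix the layers, even at half loading, letting the cores flow together once the sheath dissolves. Trace contaminants or any dispersant could also inhibit a platinum cure. Alternatively, agglomerates or moisture may weaken the sheath and let liquid silicone escape in the oven.

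Spin plain fibers onto mesh at 100 °C, then cure and rinse as before. Immerse them in 0.1 to 0.35 mg/mL ZnO in isopropanol, supplying 4 to 14% of the mat's mass, since excess aggregates. Graft with 365 nm light at 5 mW/cm² for two hours, rinse and dry. This also leaves the photocatalyst exposed. Check airflow first, then choose the lowest loading with adequate activity. Spin powder-free controls too, in case the kit has aged.

To pursue sheath loading, image a mat after heating but before rinsing. Fibers that merge only on rinsing suggest poor cure or mixing, while earlier fusion suggests sheath failure. Also cure silicone on dried PVP films with and without ZnO, where tackiness only against ZnO indicates inhibition.

For poor cure, try extra platinum catalyst or 120 °C. For leakage, dry the powder, sonicate it in ethanol before adding PVP, and increase the sheath flow. Neither is sure to restore airflow. If another lot passes the film test and this one fails, send us both lot numbers and your results.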